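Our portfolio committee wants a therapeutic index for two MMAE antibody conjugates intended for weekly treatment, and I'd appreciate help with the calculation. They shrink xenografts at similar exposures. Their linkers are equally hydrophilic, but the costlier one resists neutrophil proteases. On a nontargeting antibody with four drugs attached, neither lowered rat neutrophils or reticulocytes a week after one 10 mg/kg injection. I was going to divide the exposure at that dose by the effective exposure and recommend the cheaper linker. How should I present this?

Hold the calculation until you know what exposure the marrow tolerates week after week. Your counts capture acute injury, which appears largely to depend on hydrophobicity, so your linkers would be expected to tie. Cleavage seems to do its harm cumulatively. Your numerator could therefore flatter the cheaper linker.

First, confirm that the nontargeting pair match in loading and antibody exposure. Check nonspecific binding too, by running size-exclusion chromatography for high-molecular-weight species after fluorescently labeled samples have spent 96 hours in plasma at 37 °C.

Next comes the essential change, which is to dose on days 1, 8, 15 and 22. Give vehicle or either conjugate intravenously at 10 mg/kg, preferably to five or six rats each. If the budget is tight, do without interim necropsies and protect the full course.

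Draw blood for neutrophils and reticulocytes ahead of the day 8 and day 22 injections, and once more on day 28 or 29. Add day 5 if you want to see any brief dip. Specify the late comparison between conjugates as primary. At necropsy on day 29, have myeloid and erythroid cellularity scored in femur and sternum. Assay free MMAE if you can, bearing in mind that a higher level with the cleavable linker does not mean the matching failed.

Resist raising the dose when day 8 looks clean. If the conjugates already differ sharply then, revisit binding and clearance. If both empty the marrow, repeat at a lower dose. Counts that part only late, with matching histology, point to cumulative injury from cleavage.

Finally, divide each conjugate's tolerated repeated-dose exposure by its effective exposure over the same interval. A conjugate that fails at 10 mg/kg needs a lower dose tested, while one that passes gives you only a lower bound. Show the committee the early and late counts together, since this account of the timing is still provisional. Label the index as a preclinical marrow margin that excludes target-mediated toxicity.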